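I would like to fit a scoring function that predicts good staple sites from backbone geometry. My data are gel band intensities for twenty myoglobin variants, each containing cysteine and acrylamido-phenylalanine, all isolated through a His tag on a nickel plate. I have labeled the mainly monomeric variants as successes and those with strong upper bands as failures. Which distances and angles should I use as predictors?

A model fitted now could learn to reject good sites, because His tagging with nickel purification can make these proteins oligomerize despite suitable geometry. Check the labels before choosing predictors. Remake the variants from tagless genes, isolate them by cation exchange at pH 6, and incubate overnight near pH 8.5. Then relabel them by stapled monomer fraction, using iodoacetamide and mass spectrometry to expose open cysteines. Evidence for the effect is thin, so begin with a few supposed failures. If their upper bands fade, redo the whole panel before fitting.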